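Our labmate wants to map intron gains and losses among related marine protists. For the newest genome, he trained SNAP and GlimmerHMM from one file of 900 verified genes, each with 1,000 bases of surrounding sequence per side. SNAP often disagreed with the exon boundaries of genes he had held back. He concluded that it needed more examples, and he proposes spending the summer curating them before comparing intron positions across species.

He should test the surrounding sequence first, because its length can influence SNAP as much as several times more genes would. Extra curation may even enlarge the penalty from long flanks, leaving exon errors that resemble intron gains or losses. Have him export his existing genes with 250-, 500- and 1,000-base flanks, retrain both programs, and choose separately for each by exact exon matches in held-back genes. GlimmerHMM may hardly change. Shorter flanks are a promising but thinly supported choice for SNAP, so his own comparison should settle it.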